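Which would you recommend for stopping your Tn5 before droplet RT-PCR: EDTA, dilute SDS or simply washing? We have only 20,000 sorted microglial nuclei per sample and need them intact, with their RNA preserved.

I'd use EDTA followed by two gentle washes. EDTA stops cutting without damaging nuclei, but the magnesium in your RT mix can reactivate leftover Tn5, so you also need to wash out what you can and suppress the rest.

- Add an equal volume of cold 40 mM EDTA in wash buffer (20 mM final) and leave on ice for 5 to 10 minutes.
- Wash with 200 µl of 10 mM Tris pH 7.4, 10 mM NaCl, 1% BSA, 0.1% Tween-20, 1 mM DTT and 1 U/µl RNase inhibitor.
- Spin at 500 g for 5 minutes at 4°C in a swinging bucket, leaving about 10 µl over the invisible pellet.
- Repeat, resuspend and count, keeping EDTA below about 0.2 mM in the droplets.
- In the RT-PCR mix, include 1 µM unamplifiable decoy DNA duplex to soak up Tn5 and 0.5 µM 3′-blocked, adapter-complementary oligo to stop free adapters priming (final droplet concentrations).

Stay in one BSA-coated, low-bind tube throughout, and budget for losing up to half the nuclei.

Washing alone is reasonable if a validated kit specifies it. SDS does denature Tn5, but effective concentrations risk lysis, RNA leakage and enzyme inhibition, so it better suits plates, where you can quench it with Tween.

Practise on 20,000 spare nuclei from the sort's negative fraction, comparing one and two washes for recovery, fraction of reads in peaks, TSS enrichment and genes detected. Check that the blocker doesn't inhibit barcoding. If one wash matches two, keep the extra nuclei. If both give high ATAC background, reduce the Tn5 or shorten the RT.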